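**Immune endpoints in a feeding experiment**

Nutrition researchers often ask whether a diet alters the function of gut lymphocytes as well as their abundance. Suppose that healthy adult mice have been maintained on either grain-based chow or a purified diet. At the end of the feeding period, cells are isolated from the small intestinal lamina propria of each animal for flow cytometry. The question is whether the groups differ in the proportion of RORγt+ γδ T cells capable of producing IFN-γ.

The comparison depends chiefly on exposing the cells to IL-23 before activating them. PMA/ionomycin or anti-CD3 alone induces so little IFN-γ that both groups could appear negative. Priming with IL-12 gives about as many IFN-γ single producers as IL-23 does, but fewer cells that also make IL-17A, so a dietary effect on that subset could be overlooked. A plausible explanation is that these cells remain type 3 cells, responsive to IL-23, after they acquire Tbet.

The procedure uses complete medium at 37°C, and the concentrations given are final.

1. Set up a test well and two controls for every animal. One control will receive only monensin, and the other PMA, ionomycin and monensin without priming.
2. Treat the test well with 40 ng/mL mouse IL-23 for 3 hours, withholding any transport inhibitor.
3. Add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL). Make the control additions at the same time, and leave all wells for 3.5 hours.
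4. Wash with cold PBS, apply viability and surface stains, and then fix and permeabilize for RORγt, IL-17A and IFN-γ staining.
5. Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, and deduct that animal's monensin-only percentage.
6. Compare the diets on the total and on each subset, describing the values as capacity induced by IL-23 and PMA/ionomycin.

A successful assay shows distinct double producers after priming and negligible IFN-γ without it. IL-17A alone is no proof that priming worked. When IFN-γ is missing, examine IL-23 activity and Tbet expression before blaming the diet. Tbet-deficient cells provide a negative control.

The evidence favoring IL-23 over IL-12 is slim and comes from steady-state mice. An extra well primed with 20 ng/mL IL-12 on the same schedule will show the gap under each diet. The procedure should not be assumed to suit human samples, infected tissue or lymph node RORγt+ γδ T cells, the last of which largely lack Tbet.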